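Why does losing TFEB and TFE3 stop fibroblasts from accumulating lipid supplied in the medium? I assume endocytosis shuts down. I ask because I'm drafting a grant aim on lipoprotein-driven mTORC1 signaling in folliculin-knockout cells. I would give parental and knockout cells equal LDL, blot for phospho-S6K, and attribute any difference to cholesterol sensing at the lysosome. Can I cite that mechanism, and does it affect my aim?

Write a cargo measurement into the aim: LDL-treated minus vehicle cholesterol per milligram of protein, in both lines. TFEB/TFE3-null fibroblasts can accumulate less dextran and gain no measurable cholesterol from oxidized ester liposomes, though other labs' findings are mixed. Reduced entry is the favored interpretation, but faster disposal also fits, and "shuts down" overstates it. Folliculin loss tends to activate these factors, so your cells could behave quite differently. Unequal loads might still masquerade as altered sensing. If gains differ, propose an LDL titration, and test sensing only where they coincide.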